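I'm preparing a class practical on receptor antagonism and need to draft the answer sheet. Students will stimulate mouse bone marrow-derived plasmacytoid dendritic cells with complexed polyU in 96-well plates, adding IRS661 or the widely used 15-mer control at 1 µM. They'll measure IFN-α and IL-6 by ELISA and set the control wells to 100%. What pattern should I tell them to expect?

Their 100% is defined by a treatment, and when a denominator responds to treatment the percentage misleads. Cell biologists run into this when a supposedly benign fluorescent tag kills fragile cells, probably through expression stress, so that survival relative to the tag conceals their fragility.

Your denominator is liable to rise instead. Expect IRS661 to lower both cytokines, with a roughly fair figure for IFN-α but an exaggerated one for IL-6. Students would count the whole drop as antagonism.

The reason, documented by just one laboratory, is that the 15-mer can enhance polyU-driven IL-6 while hardly touching polyU-driven IFN-α. Without agonist, it can induce both. Substitute a scrambled IRS661 at 1 µM, with the same length and backbone and no inhibitory motif, CpGs or guanine runs. Before the class, compare it with vehicle in plain medium, with transfection reagent and with complexed polyU. Hand it out only if both ELISAs show neither stimulation nor suppression.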